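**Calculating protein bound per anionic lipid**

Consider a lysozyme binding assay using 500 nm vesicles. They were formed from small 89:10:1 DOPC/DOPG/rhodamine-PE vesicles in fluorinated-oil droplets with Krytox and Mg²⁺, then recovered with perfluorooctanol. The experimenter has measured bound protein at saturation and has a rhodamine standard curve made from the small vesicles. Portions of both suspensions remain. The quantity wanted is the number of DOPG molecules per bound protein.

The answer depends on how much DOPG the finished vesicles contain. Reading total lipid from the dye curve and taking 10% underestimates it about threefold, because droplet processing retains the dye and DOPC only about one third as efficiently as DOPG. The stoichiometry inherits that error.

Instead, quantify both suspensions by LC-MS with internal standards and calibration curves. Divide the measured moles of DOPG in the assay by the moles of bound protein, stating whether one or both leaflets are counted. Do not merely multiply the dye estimate by three, since that factor has little evidence behind it beyond one formulation.

Report the measured composition too, as this nominally 10% membrane may hold about 25% DOPG. To obtain binding at a true 10%, remake the vesicles. Calculate each lipid's final/initial ratio relative to DOPG's, rᵢ, and convert targets tᵢ to starting fractions with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). A provisional estimate is 3.6% DOPG. Bracket that value, watch for reduced yield, and confirm the composition before repeating the assay.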